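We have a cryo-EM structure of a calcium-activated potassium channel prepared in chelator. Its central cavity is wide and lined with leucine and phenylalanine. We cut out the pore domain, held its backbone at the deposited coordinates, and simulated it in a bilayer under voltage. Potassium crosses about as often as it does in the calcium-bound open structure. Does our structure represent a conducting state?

Calling it open could mistake a closed channel for a conducting one. Current is I = Ne/t, for N net crossings of charge e in time t. Crossings require cavity water, and expelling that water can require the inner helices to approach and rotate. Backbone restraints block this motion, even with free side chains, and so favor conduction. Therefore, remove all protein position restraints from both structures, relax without voltage for at least 200 ns until hydration and geometry plateau, and remeasure unrestrained. Call your relaxed pore non-conducting if hydration and current both fall well below the open control's.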